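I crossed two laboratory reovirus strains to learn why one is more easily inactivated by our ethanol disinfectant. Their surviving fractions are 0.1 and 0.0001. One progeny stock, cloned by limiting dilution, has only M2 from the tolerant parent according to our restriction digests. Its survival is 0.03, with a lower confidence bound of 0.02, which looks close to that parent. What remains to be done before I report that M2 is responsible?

First establish what was in the tube you tested. Limiting dilution can deliver several particles to a well, and digests can overlook a sizeable second population.

The share of tolerant virus needed to mimic your result is f = (observed − low)/(high − low). Using your lower bound, (0.02 − 0.0001)/(0.1 − 0.0001) is about 20%. A fifth of the stock, tolerant because of some other segment, would be enough.

1. Sequence all ten segments from the assayed passage and both parental stocks. Examine the traces wherever the parents differ. Double peaks at several sites in one segment indicate a mixture.
2. Genotype known parental blends to find each segment's detection limit. Sanger sequencing usually needs a 15–25% minority, so clean traces alone cannot settle your case.
3. Plaque-purify again, then sequence several subclones and repeat the ethanol assay on each.
4. List any mutations. Subclones inherit them, so also test the reciprocal genotype and an independent cross.

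Credit M2 if survival consistently follows it. Meanwhile, describe it as implicated, with mixture and mutation still possible.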